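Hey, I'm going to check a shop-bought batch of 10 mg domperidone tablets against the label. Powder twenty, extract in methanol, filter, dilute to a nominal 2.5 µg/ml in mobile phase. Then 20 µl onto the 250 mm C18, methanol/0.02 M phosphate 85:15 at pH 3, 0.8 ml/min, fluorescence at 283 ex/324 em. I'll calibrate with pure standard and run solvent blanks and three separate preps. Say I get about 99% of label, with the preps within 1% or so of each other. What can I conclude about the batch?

Since you're calibrating with pure standard, the thing to consider is whether anything else from the tablet could elute with domperidone and alter its fluorescence. Solvent blanks wouldn't reveal that, and all three preps would share the bias.

For it to matter, though, an excipient would have to dissolve in methanol, pass the filter, co-elute, and then either emit near 324 nm or quench appreciably at a very low concentration. The usual ingredients, such as lactose, starch, cellulose, povidone and magnesium stearate, are poor candidates. Much of that material stays on the filter, and what dissolves has little or no fluorescence at your wavelengths. Even if a tablet weighs roughly 100 to 200 mg and all of it dissolved, you'd be injecting only about 25 to 50 µg/ml of excipients, which the column would then separate and dilute further. That is far too little of these materials to absorb or quench a meaningful part of the signal, so pure standards are suitable here.

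Agreement within about 1% shows that your preparation and measurement are repeatable, and powdering twenty tablets gives a reasonable estimate of the average, although it hides differences between individual tablets.

You can conclude that the sampled tablets contain about 9.9 mg of domperidone on average, comfortably within a typical 95 to 105% assay limit. The batch meets its label claim for mean content.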